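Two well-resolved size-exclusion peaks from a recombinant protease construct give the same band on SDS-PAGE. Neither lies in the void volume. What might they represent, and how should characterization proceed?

They are most likely two oligomeric states of the protease, such as monomer and dimer or trimer and hexamer, that are stable or exchange slowly relative to the run. The larger could also be a substrate-bound assembly, especially with an inactive mutant, since short or heterogeneous cargo barely shows on a gel. Other candidates are a disulfide-linked species, hidden by reducing sample buffer, or compact and expanded forms of the same chain, perhaps differing by a small processing event.

Start by reinjecting the centre of each peak separately, both immediately and after a night at 4 °C. If each regenerates both peaks, they interconvert, and a shift towards the earlier peak over a tenfold increase in concentration indicates self-association. If each stays put, treat them as separate preparations. Meanwhile, run heavily loaded reducing and nonreducing gels, adding about 20 mM N-ethylmaleimide before denaturing the nonreduced samples to prevent new disulfides. Check A260/A280 too, since a ratio well above 0.6 suggests bound nucleic acid.

Next, measure their masses by SEC-MALS, typically with 100 µL at 1 to 2 mg/mL, because column calibration cannot separate size from shape. An integer ratio supports oligomers, equal masses indicate different conformations or column interaction, and unexplained extra mass suggests cargo. Native MS or analytical ultracentrifugation are good alternatives. Mass photometry uses less material, although weak complexes may dissociate at nanomolar concentrations. Denaturing LC-MS will reveal clipping and bound peptides.

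If the construct is active, compare activity at equal protein concentration, remembering that dilution or substrate can change the assembly during the assay. Thermal melts help identify a poorly folded pool. Unwanted disulfides usually respond to 1 mM TCEP, provided the fold needs none, while cargo may require a denaturing wash and refolding.

Keep the pools separate throughout, and carry forward whichever is folded, stable and relevant to your question, which may be both. Recheck SEC after concentrating or freezing, as either can change the distribution.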